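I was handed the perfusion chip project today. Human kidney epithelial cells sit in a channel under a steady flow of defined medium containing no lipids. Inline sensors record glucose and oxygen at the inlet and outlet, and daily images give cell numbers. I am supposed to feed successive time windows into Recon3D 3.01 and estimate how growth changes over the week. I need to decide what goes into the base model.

Connect real fatty acids to the generic acyl groups before running any window. I'll add cytosolic palmitoyl-CoA + stearoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, provisionally in equal parts, plus reversible conversions from Rtotal-CoA to Rtotal2-CoA and Rtotal3-CoA.

Continuous feeding cannot help while those three lack a synthesis route. With sinks shut, I'd get no growth, and with defaults, I'd be perfusing fictitious triglyceride. So sinks and demands stay shut. I must check that each donor can form, which rules out linoleate, and that closing all uptake leaves no ATP or carbon production.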